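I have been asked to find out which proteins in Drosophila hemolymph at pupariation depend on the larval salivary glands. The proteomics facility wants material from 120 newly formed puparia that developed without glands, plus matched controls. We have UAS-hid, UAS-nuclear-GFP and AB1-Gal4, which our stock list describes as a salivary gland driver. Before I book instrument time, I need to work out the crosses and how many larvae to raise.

Ordinarily I would cross AB1-Gal4 to UAS-hid, but that leaves no living larvae, so I would have nothing to bleed. C147, T155 and 34B fail likewise, probably because they also express in vital tissues. Bigger crosses are unlikely to help.

I will order GawB-derived hsp70-Gal4 and never heat-shock it. It is constitutively active in the larval glands, so it can remove them and still give me puparia.

First I will cross it to nuclear GFP and check that only glands glow in each instar. Then I will cross it to a stock carrying both hid and GFP. Everything stays at 25°C, and below 30°C during handling, since heat could switch on hid everywhere. The glands probably lubricate food, so I will supply fresh paste of roughly equal parts dry yeast and water and keep it moist. Glands must be undetectable in hid animals and obvious in reporter-only controls.

Survival and delay are not established, so the booking must wait for a pilot. I will need at least 120/p hatchlings, where p is the lower confidence limit for the fraction that pupariates.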